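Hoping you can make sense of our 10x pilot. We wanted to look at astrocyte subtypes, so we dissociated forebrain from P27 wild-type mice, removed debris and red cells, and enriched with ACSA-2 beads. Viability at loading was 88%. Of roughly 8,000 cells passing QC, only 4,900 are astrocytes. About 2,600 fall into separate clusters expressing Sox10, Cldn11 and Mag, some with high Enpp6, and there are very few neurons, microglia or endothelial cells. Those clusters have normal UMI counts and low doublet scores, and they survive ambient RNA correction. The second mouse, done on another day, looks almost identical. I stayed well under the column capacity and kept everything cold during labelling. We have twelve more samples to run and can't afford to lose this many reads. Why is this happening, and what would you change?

The likeliest cause is that ACSA-2 is capturing real oligodendrocytes. Its target, ATP1B2, is also present on some oligodendrocyte lineage cells, which probably lets them bind the beads, and P27 forebrain is actively myelinating, which fits your Enpp6-high, newly formed cells. The scarcity of other contaminants argues against general column carryover. Debris removal leaves intact oligodendrocytes behind, so I would deplete them with anti-O4 beads first.

1. After debris and red cell removal, apply Fc block for 10 minutes, then anti-O4 beads at the datasheet dose for 15 minutes at 4°C. Wash, pass over an MS column (LS for larger preps) and keep the flow-through and washes. Myelin Removal Beads II may miss newly formed cells with little surface myelin, so don't rely on them alone.
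2. Spin that down, label with ACSA-2 beads as usual and select on a fresh column. Finish the depletion before adding these beads, or the depletion column will retain your astrocytes too.
3. Pass the positive fraction over a second column if yield allows. This reduces loosely retained cells, but is unlikely to remove oligodendrocytes that have bound beads.

The gain can vary with age and region, so before committing the twelve samples, split one spare P27 prep between your current method and the depletion protocol. Compare live cell yield and ACSA-2 and O4 staining by flow, or run qPCR for Mag, Enpp6 and Sox10 against Aldh1l1 and Slc1a3. I would budget reads for roughly 85% astrocytes. If much more than 5 to 10% of live cells remain O4-positive, titrate the beads or repeat the depletion. Check the depleted material too, since astrocytes stuck to myelin or carrying O4 can be lost, potentially skewing your subtypes against white matter populations.

If oligodendrocytes persist, sort live, single, ACSA-2-positive, O4-negative cells with a 100 µm nozzle at low pressure. That gives better purity at the cost of time and cell stress. Keep the ACSA-2 gate reasonably generous so that you don't exclude dimmer subtypes.

If depletion costs too many astrocytes, keep your current prep and filter computationally. At 61% astrocytes, you would need about 1.6 times the reads of a pure sample.

Your pilot astrocytes are still usable, but process all twelve new samples identically and treat the pilot as a separate batch.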